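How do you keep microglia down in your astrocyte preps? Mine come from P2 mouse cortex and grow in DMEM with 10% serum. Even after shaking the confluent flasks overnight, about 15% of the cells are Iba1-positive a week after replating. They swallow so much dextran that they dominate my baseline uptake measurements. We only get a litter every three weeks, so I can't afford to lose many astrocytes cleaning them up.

I'd add a CSF1R inhibitor such as PLX5622, since microglia depend on that receptor and astrocytes are largely spared. Shaking misses microglia beneath the monolayer, and those multiply after replating.

1. Shake as usual at confluence, then rinse and replace the medium straight away so that floating microglia can't reattach.
2. After trypsinising, leave the suspension on uncoated bacteriological plastic for 15 to 20 minutes. Microglia stick first, so gently collect and replate the unattached cells.
3. Treat with PLX5622 for about a week, renewing it every two or three days. Try 1, 5 and 10 µM against DMSO on a few coverslips first, and take the lowest effective dose.
4. Wash it out for 24 to 48 hours and assay promptly, before survivors repopulate. Count Iba1-positive cells and total nuclei to check both purity and yield.

For a faster alternative, use 50 mM leucine methyl ester at pH 7.4 for 60 minutes on fully confluent cultures. It can cost you astrocytes, so test one well first. Clodronate liposomes are another option, though they could affect later uptake measurements.

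Even a few remaining microglia can skew dextran readings, so exclude CD11b-positive cells by flow, or use fixable dextran and mask Iba1-positive cells in images. That also makes your current cultures usable without waiting for another litter.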